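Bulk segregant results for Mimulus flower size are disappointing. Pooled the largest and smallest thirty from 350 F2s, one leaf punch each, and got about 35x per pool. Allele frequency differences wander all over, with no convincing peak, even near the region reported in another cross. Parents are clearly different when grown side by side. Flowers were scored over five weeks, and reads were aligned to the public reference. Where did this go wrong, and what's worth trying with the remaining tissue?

Most likely the experiment was underpowered. Mimulus flower size is often polygenic, and 30 plants per pool at 35x gives a standard error near 0.15 on each SNP's frequency difference, enough to hide modest QTL. The published locus may not segregate in your cross.

I'd work through these in order:

1. Reduce sampling noise by analysing windows of about 0.5 to 1 Mb, for example with QTLseqr. More depth alone helps only so much, because each pool contains just 60 chromosome copies.
2. Plot size against scoring date, plus bench and flower position if recorded. If there's a trend, rerank on residuals. If many pool members change, your tails were partly environmental.
3. Check for alignment noise, suggested by abrupt jumps and abnormal depth. Keep well mapped SNPs with ordinary coverage, ideally fixed between your sequenced parents.
4. Allow for unequal DNA yields from punches by extracting individually and pooling equal amounts.

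With the remaining tissue, my choice would be to genotype all 350 individually by low coverage sequencing or ddRAD, then map with date as a covariate. If that's too expensive, repool the corrected top and bottom 60 to 70 at about 100x. A few markers typed across all the F2s would cheaply test the published region first.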